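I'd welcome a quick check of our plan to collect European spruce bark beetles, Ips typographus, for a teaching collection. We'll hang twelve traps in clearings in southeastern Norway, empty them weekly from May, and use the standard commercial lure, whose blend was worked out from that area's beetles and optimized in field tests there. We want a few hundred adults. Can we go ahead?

Relying on a bought scent invites the question of whether it resembles the one your population uses. Pheromones vary geographically, and a recipe that departs from the local version can lose much of the catch. This is probably why New Brunswick spruce beetles come several times more readily to MCOL, seudenol and terpenes without frontalin than to their standard regional lure.

That problem requires a gap between the recipe and the resident beetles. Your blend was derived from the population you will trap and then tuned on its responses, so the local matching and testing have already been done.

Go ahead with the commercial lure. Hang the traps before the spring flight, replace dispensers on the maker's schedule, and collect weekly until you have enough.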